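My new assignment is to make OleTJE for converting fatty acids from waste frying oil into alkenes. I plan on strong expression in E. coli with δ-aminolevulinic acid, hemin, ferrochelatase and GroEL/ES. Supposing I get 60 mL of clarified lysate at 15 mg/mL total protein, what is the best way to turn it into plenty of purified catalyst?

Going straight to the column would leave about half my enzyme without heme, despite everything in the culture. Holding the clarified lysate with hemin first brings the loaded share to about three quarters, gives roughly 1.5 times as much heme-bound enzyme, and yields an active preparation. The dose is 0.02 mg per mg total protein, so my 900 mg calls for 18 mg. Another round after purification adds no bound heme. I will add 18 mg of hemin, incubate once for 16 hours, purify, and check activity per heme before starting on the oil.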